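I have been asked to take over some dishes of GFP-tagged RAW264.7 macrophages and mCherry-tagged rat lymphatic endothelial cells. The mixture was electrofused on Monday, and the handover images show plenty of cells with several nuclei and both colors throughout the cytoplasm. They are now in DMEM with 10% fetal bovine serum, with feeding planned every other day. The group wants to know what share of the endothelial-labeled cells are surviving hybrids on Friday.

Does the feeding plan need changing? Serum is a problem when these cells have to fuse on their own in co-culture. Rich medium leaves very few hybrids, so for that job I would allow overnight attachment, wash, and move them to serum-free DMEM with 1% bovine serum albumin for five days.

These cells were electrofused, though. The pulse has already merged their membranes, and the images show that hybrids exist. Friday's answer does not depend on any further fusion. What the cells need now is to recover, and starving them could kill the very hybrids I am supposed to count.

I will keep the 10% serum and feed as planned. On Friday I will harvest gently, set gates with single-color controls, and exclude dead cells and doublets. Monocultures mixed at harvest will give me the background. I will report 100 × double-positive cells / all mCherry-positive cells, and image a spare dish to check that engulfed debris is not being counted as fusion.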